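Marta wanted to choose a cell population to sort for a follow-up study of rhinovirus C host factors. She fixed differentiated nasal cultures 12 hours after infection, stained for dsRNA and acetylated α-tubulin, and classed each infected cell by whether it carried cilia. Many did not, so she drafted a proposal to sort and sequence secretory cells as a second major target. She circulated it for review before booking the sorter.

These counts cannot yet justify sorting secretory cells. Rhinovirus C can disperse a ciliated cell's apical tubulin within 12 hours while FOXJ1 persists, so her second population may consist largely of damaged ciliated cells. Marta should co-stain for FOXJ1, count infected cells with positive nuclei as ciliated regardless of tufts, and log cilia separately. Because published findings are mixed, she should verify that FOXJ1-positive cells lack tufts more often when infected than in matched mocks. Only a substantial infected population lacking both markers would warrant looking for another target.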